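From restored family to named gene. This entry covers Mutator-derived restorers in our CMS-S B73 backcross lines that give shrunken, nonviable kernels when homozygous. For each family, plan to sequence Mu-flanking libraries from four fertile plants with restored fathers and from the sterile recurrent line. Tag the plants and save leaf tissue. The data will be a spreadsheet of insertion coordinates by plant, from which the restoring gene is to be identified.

1. Remove the recurrent line's insertions, then keep every site found in at least three of the four fertile plants. This choice matters most, because the causal insertion sometimes goes undetected in one relative, and requiring all four would then discard it. The absence could be a detection miss, a mix-up or a newly arisen restorer at another locus. Direct evidence for the last is thin, and the rates aren't established.

2. Work on any perfect match first, and go to near misses if it fails. Strict matching succeeds for some restorers, but you cannot tell which in advance.

3. Genotype the fertile plants by PCR and repeat negatives with controls. This distinguishes a gap in the library from a plant that lacks the insertion.

4. Cross every confirmed fertile noncarrier to a CMS-S carrier and score the ear. Normal kernels point to a different restorer, so don't count that plant against the candidate. About half shrunken kernels indicates the same locus, so look for a linked gene or another lesion in the candidate. The test relies on the seed phenotype and doesn't apply without one.

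5. Separate candidates that share a chromosome, since even distant insertions can pass step 1. Pollinate a CMS-S carrier with a normal-cytoplasm nonrestorer, genotype the progeny, and find the recombinant class with roughly half starch-filled pollen.

6. Score several plants in each class. A stunted carrier can read low, and recombinants lacking the causal insertion can fill some grains without shedding them.

7. Obtain independent alleles, because shared inheritance alone doesn't prove cause. Treat a 5′ untranslated region insertion with no phenotype as inconclusive. Name the gene when independent alleles both restore fertility and fail to complement the shrunken kernels.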